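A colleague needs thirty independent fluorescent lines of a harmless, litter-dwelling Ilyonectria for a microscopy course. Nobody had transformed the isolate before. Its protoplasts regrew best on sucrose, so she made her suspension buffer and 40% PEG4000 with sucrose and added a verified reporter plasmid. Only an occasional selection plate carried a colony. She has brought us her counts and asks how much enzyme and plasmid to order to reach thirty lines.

The order should wait, because her yield may mostly reflect the sucrose. Regrowth shows that protoplasts can rebuild their walls, but it does not identify the sugar in which they transform. In Ilyonectria, mannitol can raise the yield by tens of times, which would change the budget completely.

She should dissolve 20 g mannitol and 0.735 g CaCl₂·2H₂O with 5 mL of 1 M Tris-HCl (pH 8.0), make up to 100 mL, and prepare 40% PEG4000 in that buffer. It is nearly saturated, so it needs warming and checking for crystals.

Because this advice rests on few isolates, she should test mannitol, sorbitol and sucrose at 200 g/L, each with 20%, 40% and 60% PEG, in triplicate. A poor PEG level can make every sugar look useless. Protoplasts, DNA and plating medium must stay the same, and the most transformants wins.

She can then divide thirty by the stable, confirmed lines per reaction under that condition, round up, and order with a margin. Sucrose remains worth trying in the plates.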